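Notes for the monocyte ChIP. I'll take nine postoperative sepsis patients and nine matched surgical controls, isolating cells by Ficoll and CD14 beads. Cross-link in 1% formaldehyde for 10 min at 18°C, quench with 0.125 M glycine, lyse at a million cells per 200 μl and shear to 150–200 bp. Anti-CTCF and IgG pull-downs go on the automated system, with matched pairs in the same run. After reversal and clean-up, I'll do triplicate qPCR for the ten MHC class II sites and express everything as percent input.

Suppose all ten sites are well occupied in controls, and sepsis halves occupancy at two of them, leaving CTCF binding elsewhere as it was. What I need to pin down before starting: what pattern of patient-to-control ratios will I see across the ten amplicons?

Let's write each signal as specific recovery plus background, divided by input. Input corrects for chromatin amount, and each amplicon's efficiency largely cancels when we compare the same site between groups. Fragments of 150–200 bp also keep separate sites from bleeding into one another.

Could background distort the pattern? If it contributes a tenth of the control signal, a true halving reads as 0.55. It would need to rival the specific signal to blur the result badly, which is unlikely at well-occupied CTCF sites and should show in our IgG samples. A global fall in CTCF binding would lower all ten ratios, but we have stipulated that binding elsewhere is unchanged. Technical differences in recovery would also move the sites together, and running matched pairs side by side limits those.

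Could we be comparing different cells? Sepsis brings low-density granulocytes into the Ficoll layer, but CD14 selection should remove most of them. A residual 10%, even with no CTCF signal at all, would take an unchanged ratio only to about 0.9. Checking purity on an aliquot is enough to catch an unusually poor preparation.

We should therefore see ratios near 0.5 at the two affected sites, perhaps slightly higher because of background, and near 1 at the other eight. Individual pairs may shift up or down as a whole, but the two sites should still sit at about half the level of the rest.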